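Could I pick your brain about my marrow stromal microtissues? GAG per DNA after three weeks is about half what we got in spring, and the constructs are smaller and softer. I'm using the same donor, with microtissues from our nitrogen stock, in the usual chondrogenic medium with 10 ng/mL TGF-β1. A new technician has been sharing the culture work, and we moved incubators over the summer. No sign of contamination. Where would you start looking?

Start with the medium, especially the TGF-β1. Halved GAG per DNA means each cell is depositing less matrix, which is typical of a weak chondrogenic stimulus. My order would be:

1. The TGF-β1 or supplements have changed. Check lots and dilutions since spring. Reconstitute new TGF-β1 as directed, usually in 4 mM HCl with 0.1% BSA, freeze single-use aliquots, and add it at each feed with fresh ascorbate-2-phosphate. Confirm the dexamethasone, proline and ITS too.
2. Thawing or feeding has drifted. Watch each other do both, since unwritten steps get lost in handovers. Going straight into serum-free medium can kill surface cells and leave GAG-poor seams, possibly through the sudden loss of protein. Thaw quickly, wash out the DMSO in warm 90% serum, then give five minutes each in 50% and 10% before washing into chondrogenic medium. Check intact microtissues for a dead rim by live/dead staining, since overall viability can hide it.
3. The incubator differs. Measure temperature and CO2 independently and look for evaporation. If the old one ran at low oxygen, this becomes my top suspect.
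4. The stock has suffered. Check for low nitrogen episodes, and whether these vials came from the same freeze and passage as spring's.

First, re-assay a spring digest alongside a current one if you have any, and test for mycoplasma, which is invisible. Then split one thaw between current and completely fresh medium in two incubators, with the technician thawing a parallel vial. GAG per DNA at days 7 to 14 should show which change matters.

If everything stays poor, make new microtissues from that donor's earliest-passage cells.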